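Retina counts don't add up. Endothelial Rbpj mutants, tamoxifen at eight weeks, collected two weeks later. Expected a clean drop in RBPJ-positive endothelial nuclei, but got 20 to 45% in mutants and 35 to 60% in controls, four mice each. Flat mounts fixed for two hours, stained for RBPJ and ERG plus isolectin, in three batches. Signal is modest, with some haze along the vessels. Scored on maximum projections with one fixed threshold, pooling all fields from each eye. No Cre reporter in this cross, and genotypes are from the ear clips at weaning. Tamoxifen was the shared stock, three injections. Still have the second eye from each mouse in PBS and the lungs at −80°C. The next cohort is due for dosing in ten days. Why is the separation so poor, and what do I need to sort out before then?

My best bet is the measurement. Nearly all endothelial nuclei should contain RBPJ, so controls at 35 to 60% mean the assay can't yet judge deletion. Maximum projections add haze and pericyte signal to endothelial nuclei, and one threshold across three batches compounds the error.

Start by rescoring the existing stacks blind. Measure RBPJ within ERG masks in single planes, subtract local background, and plot intensities by mouse, batch and vessel type. If genotypes separate within batches, scoring was the problem.

Check the clone too. Rat T6709 can track Notch activation rather than total RBPJ, so control nuclei with little signaling could score negative. This may not hold in retina, so if it's your clone, compare it with a total-RBPJ antibody such as rabbit D10A4, paired with a non-rabbit ERG antibody.

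Next, stain the second retinas together, keeping a petal for a no-primary control. Try 0.5% Triton, primary for 48 hours at 4°C and long washes. If the primary is mouse or rat, the haze may be secondary binding to mouse IgG in vessels, so try a knockout-validated rabbit antibody.

Incomplete deletion comes next, since three injections can fall short in adults and shared stock is an unknown. This week, use lung DNA to recheck Cre and flox genotypes and run a recombined-allele PCR. No deletion band in confirmed mutants points to induction, although a band won't establish retinal efficiency.

For the next cohort, make fresh tamoxifen and give both groups 75 mg/kg daily for five days, if your protocol allows. If staining stays ambiguous, plan to sort retinal endothelium and measure loss of the floxed exons by qPCR.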